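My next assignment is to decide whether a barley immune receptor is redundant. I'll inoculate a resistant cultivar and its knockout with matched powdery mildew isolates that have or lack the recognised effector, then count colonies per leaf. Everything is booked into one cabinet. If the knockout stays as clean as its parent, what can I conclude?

Colony counts reflect whichever defences work at the assay temperature. In Arabidopsis Col-0 infiltrated with bacteria, backup resistance hides an RPS4 knockout at 22°C but fails at 24°C, where wild type still resists. Labs differ on this, and it isn't established in barley, so I must check. I'll try both lines and isolates at our usual temperature and a warmer one where the parent stays resistant, comparing the effector-dependent drop in log counts. If warming costs the knockout more protection, I'll measure there and report both. I won't claim redundancy from one cabinet.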